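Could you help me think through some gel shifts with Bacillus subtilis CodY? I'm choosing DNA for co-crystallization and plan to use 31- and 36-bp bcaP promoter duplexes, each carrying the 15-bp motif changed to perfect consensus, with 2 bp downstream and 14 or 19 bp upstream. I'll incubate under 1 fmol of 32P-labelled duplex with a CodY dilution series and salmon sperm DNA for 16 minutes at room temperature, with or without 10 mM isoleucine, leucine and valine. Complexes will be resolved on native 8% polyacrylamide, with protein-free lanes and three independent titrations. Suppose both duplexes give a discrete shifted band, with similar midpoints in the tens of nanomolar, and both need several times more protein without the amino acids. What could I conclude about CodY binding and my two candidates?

A discrete band that appears as you add CodY, despite the salmon sperm DNA, indicates a defined complex formed in preference to binding bulk DNA. With under 1 fmol of probe in a typical 10 µl reaction, the DNA is below roughly 0.1 nM. That is far under your midpoints, so the probe does not deplete the protein, and the midpoints serve as apparent dissociation constants under these conditions.

Short duplexes could lack flanking contacts that CodY makes on the whole promoter. That would matter if trimming left binding too weak to use, or if you were quoting an affinity for the native promoter. Here, both duplexes bind in the tens of nanomolar, and the extra five upstream base pairs make no detectable difference. You will also be crystallizing these same duplexes, probably at around 100 µM or more, which is roughly a thousandfold or more above the midpoints. Even a tenfold loss relative to full-length DNA would leave them essentially fully bound, given enough protein.

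The amino acid comparison uses the same DNA on both sides, so length cannot explain that difference. A severalfold shift, reproduced across three titrations and seen with both duplexes, is the expected behaviour of CodY activated by branched-chain amino acids.

You could conclude that CodY binds both consensus duplexes tightly and with similar apparent affinity, and that the isoleucine, leucine and valine mixture strengthens binding severalfold. The 31-mer is sufficient for that binding, and both are good co-crystallization candidates. I would start with the 31-mer because it carries less spare DNA, screen the 36-mer alongside it because length often determines crystal packing, and keep the amino acids present in both.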